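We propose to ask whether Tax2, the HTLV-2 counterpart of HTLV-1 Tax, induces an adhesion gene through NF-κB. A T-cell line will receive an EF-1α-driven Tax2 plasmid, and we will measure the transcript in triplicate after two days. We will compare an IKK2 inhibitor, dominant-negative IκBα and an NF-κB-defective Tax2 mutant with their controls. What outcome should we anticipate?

These three approaches converge on a single step. Whenever methods do that, a fault at that step reaches them all, and their agreement looks stronger than it is. Bacterial taxonomists meet this when several tree-building programs return the same wrong genus because each was fed the same faulty sequence alignment.

Here the common step is the loss of NF-κB activity, which might take the inducer with it. You could then see reduced induction in every arm, and credit NF-κB for a gene that Tax2 reaches by another route.

My reason for suspecting this is that HTLV-1 Tax can need NF-κB activity to remain stable in T cells. Drugs, dominant-negative IκBα and defective mutants can each lower the protein, even with an NF-κB-independent promoter and little change in mRNA. Not every laboratory finds this, and for Tax2 it is only a possibility to test.

Please add a quantitative Tax2 blot of every culture at the RNA harvest. If levels fall, titrate the wild-type plasmid down in uninhibited cells at constant total DNA. Claim a downstream role for NF-κB only where blocked cells induce the gene much less than uninhibited cells containing equal Tax2 protein.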